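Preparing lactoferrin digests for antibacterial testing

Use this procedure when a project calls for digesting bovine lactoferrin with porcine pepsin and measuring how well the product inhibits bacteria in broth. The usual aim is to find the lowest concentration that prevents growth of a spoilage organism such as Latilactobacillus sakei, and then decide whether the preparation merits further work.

1. End digestion by gradually adding 1 M NaOH to pH 8.0, where pepsin is inactive. Avoid the conventional 80 °C for 15 min, because heat-stopped digest has only about a twentieth of the potency against at least one L. sakei strain.
2. Prepare an enzyme and salt blank, because the adjustment adds salt that could affect growth.
3. Assay the whole digest first, because filtered fractions can be much weaker or inactive.
4. Revisit any heat-stopped digests you rejected, because they may have been underrated. Remake them with NaOH and retest them.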